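A system can pass a preliminary test and still fail at the task that the test is meant to represent. After months in cold storage, algae may give a fluorescence ratio like that of active populations, yet show no measurable photosynthetic electron transport. The ratio reflects only the potential efficiency of the machinery that still fluoresces. Activity has to be tested under a series of light intensities.

Even matching a healthy reference proves little if the measurement omits the demanding step.

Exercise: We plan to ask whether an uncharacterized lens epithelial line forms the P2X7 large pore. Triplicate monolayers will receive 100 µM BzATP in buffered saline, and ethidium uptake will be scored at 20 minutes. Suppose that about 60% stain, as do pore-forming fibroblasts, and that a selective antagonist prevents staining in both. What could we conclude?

Solution: The match with the reference again concerns a lesser task, which both full and limited function could accomplish. Ethidium entry takes the place of the fluorescence ratio, and passage of cations approaching 900 Da that of electron transport. The antagonist ties uptake to P2X7 but says nothing about what else can enter. We could conclude that there is P2X7-dependent ethidium permeability, while claiming the large pore might overstate it.

Equal ethidium fractions can coexist with exclusion of the larger dye TO-PRO-3. The evidence comes from a single corneal line, so for lens cells it is a reason to check. Test each dye in both cell types with vehicle, agonist, and agonist plus antagonist. Collect images every few seconds for at least 20 minutes, and compare when uptake starts. If the fibroblasts exclude TO-PRO-3, troubleshoot the assay. If the lens cells show antagonist-sensitive uptake of both dyes, the canonical pore is supported.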